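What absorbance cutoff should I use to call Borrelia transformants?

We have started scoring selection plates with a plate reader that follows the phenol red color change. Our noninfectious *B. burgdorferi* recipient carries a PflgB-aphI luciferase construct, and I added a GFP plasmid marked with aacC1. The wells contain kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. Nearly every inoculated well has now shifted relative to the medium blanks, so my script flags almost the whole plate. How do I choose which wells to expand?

Cells carrying PflgB-aphI can grow in 40 µg/mL gentamicin without acquiring any gentamicin marker. The cassette can increase the minimum inhibitory concentration (MIC) approximately fourfold, bringing it near 80 µg/mL. Growing recipients acidify the medium just as transformants do, so no absorbance cutoff will reliably separate them. You need at least 80 µg/mL gentamicin, verified against your luciferase recipient.

Start a calibration plate with that recipient, a strain free of both markers, and a confirmed aacC1 strain. Give each at least two wells per concentration, in doubling steps from 10 through 640 µg/mL, and include wells without drug. To fill a well, add 100 µL of a 20,000 cells/mL suspension to 100 µL of medium holding twice the intended gentamicin concentration.

Hold the plate at 34°C with 5% CO2 for four days or longer. Use a dark-field microscope at this stage, because a few live cells will not register on your reader. Look through at least five fields in each well and mark it positive if any spirochete is motile. Return the plate for several days, then record changes toward orange or yellow. Each strain's MIC is the smallest dose at which the wells are still red and free of motile cells.

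Set your selection no lower than the recipient's MIC and comfortably under that of the aacC1 strain, which should tolerate hundreds of µg/mL. For a recipient MIC of 80, I would use 160 to allow for the larger inoculum and longer incubation. Kanamycin stays at 200 µg/mL. That allowance is unvalidated, and the typical MICs are approximate values from one genetic background, so rely on your own calibration.

You can try to rescue the present plate by subculturing candidates at the new dose next to the untransformed recipient. If the recipient stops growing, test the surviving candidates for the GFP plasmid by PCR. For future transformations, fix the dose first and run no-DNA wells at matching density until the final reading.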